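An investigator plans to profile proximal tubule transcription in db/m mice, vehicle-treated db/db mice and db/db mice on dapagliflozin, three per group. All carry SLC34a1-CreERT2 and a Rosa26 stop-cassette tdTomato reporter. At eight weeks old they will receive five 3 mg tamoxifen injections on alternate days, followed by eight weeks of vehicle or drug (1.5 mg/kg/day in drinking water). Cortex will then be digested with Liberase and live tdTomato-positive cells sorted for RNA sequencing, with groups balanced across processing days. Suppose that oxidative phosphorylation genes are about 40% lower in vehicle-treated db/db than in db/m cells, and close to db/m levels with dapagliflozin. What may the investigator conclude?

If this result were wrong despite good viability and balanced processing, I would look first at which cells reached the sorter. A fixed tamoxifen dose gives heavier db/db mice less per gram, which could change the mix of labelled tubule segments. However, both db/db groups are labelled before treatment, and the label is permanent, so this cannot readily explain the difference with dapagliflozin.

Digestion could also stress diabetic cells or selectively lose those richest in mitochondria. To create a 40% deficit, that bias would need to be large and to disappear with treatment. This is possible, but less likely than a real expression change. Cell yields, segment markers and dissociation stress genes offer a check, and staining intact cortex would provide independent confirmation.

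You can reasonably conclude that oxidative phosphorylation transcripts are lower in labelled cortical proximal tubule cells of db/db mice, and that eight weeks of dapagliflozin keeps or returns them close to db/m levels. Without a pretreatment sample, you cannot separate prevention from reversal. The result also does not measure respiration or distinguish a direct tubular action from the benefits of lower blood glucose.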